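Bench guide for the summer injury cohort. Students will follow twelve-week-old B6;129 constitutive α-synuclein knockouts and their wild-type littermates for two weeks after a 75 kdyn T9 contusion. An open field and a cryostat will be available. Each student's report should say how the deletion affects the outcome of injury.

1. Score walking blind and drug-free on days 7 and 14, because these knockouts step worse than controls, which sections cannot show.
2. If they trail their littermates, inject both genotypes with the dopamine agonist SKF-81297 (1 mg/kg intraperitoneally) and rescore 15 minutes later. It briefly improves knockout stepping, exposing unused ability, though the deficit's cause remains open.
3. Count axons just above the lesion centre, because knockouts keep more there, which walking scores conceal.
4. Report all three results separately, using only drug-free scores for the recovery curve.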